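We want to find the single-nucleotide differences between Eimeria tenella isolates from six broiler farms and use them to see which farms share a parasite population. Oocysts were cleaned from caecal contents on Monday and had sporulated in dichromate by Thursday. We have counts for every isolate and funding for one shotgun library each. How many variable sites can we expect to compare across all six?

A site is comparable only if every isolate covers it. At mean depth D, the covered fraction is roughly 1 − exp(−D), so six isolates share about (1 − exp(−D))⁶. D scales with the parasite's share of reads, which can be tiny in fresh preparations. Below 1×, almost nothing is shared.

Therefore, keep the oocysts agitated in 2% potassium dichromate at room temperature until five weeks after harvest, then wash and extract. Depth can rise tenfold after sporulation, probably because host and bacterial DNA decays, while organellar reads remain minor. Evidence is limited, so check depth with a shallow pilot before budgeting for variant calls.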